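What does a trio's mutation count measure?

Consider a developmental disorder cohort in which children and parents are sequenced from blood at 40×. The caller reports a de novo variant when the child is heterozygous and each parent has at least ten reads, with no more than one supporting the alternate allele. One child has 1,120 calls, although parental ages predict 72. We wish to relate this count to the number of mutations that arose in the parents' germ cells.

Calls arise whenever a child's allele is missing from parental blood reads, whether through new mutation or loss from the blood.

Suppose a fraction f of one parent's blood cells has deleted a segment of the transmitted haplotype. At a heterozygous site there, the average cell holds 1 − f copies of the transmitted allele among 2 − f total copies. The allele fraction is therefore (1 − f)/(2 − f), and depth is 40 × (2 − f)/2. For f = 0.95, we expect 21 reads, just one of them alternate, so many sites pass. The child's allele fraction remains 0.5.

If the segment contains H such variants, each passing with probability p, then expected calls = M + pH, where M counts true mutations. The raw total cannot separate these terms, but position can: M spans the genome, while pH occupies one segment.

Hence, map the calls first. Within any cluster, look for a parent with residual alternate reads and a lower heterozygous-to-homozygous ratio than other samples. Mask that segment and recount. A remainder compatible with 72 gives no evidence of germline hypermutation.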